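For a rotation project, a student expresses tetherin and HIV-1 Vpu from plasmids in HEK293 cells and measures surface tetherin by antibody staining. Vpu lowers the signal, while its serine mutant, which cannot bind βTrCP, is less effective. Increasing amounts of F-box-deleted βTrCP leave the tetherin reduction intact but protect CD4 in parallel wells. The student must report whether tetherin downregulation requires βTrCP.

**1. Does protection of CD4 make the tetherin result conclusive?**

No. It validates the construct only for CD4 and that readout. A dominant negative can miss a βTrCP-dependent target at all tested doses, so further titration will not decide the matter. Evidence for this failure is narrow, and its frequency is unknown, which leaves the student needing a direct test.

**2. Which experiment would provide one?**

Disrupt both βTrCP genes with CRISPR, verify every allele by sequencing, and make a separate stable add-back line for each paralog. They need not be interchangeable, and Vpu mainly uses βTrCP2 to degrade CD4 and tetherin. Within each line, divide the tetherin signal without Vpu by the signal with Vpu. A fall toward one in the knockout, reversed by add-back, shows a requirement.

**3. How should the serine mutant be interpreted?**

Compare it with wild type in all those lines. A difference caused solely by βTrCP should disappear in the knockout and return on restoration. However, this mutation can also disrupt AP-1/AP-2 binding. If a gap survives, test whether linking the mutant directly to clathrin closes it.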